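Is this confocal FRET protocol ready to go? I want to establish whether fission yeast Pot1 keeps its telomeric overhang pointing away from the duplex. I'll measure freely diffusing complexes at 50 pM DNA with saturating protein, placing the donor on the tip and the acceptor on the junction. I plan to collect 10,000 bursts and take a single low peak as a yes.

Surface sticking often worries people in single-molecule work, but your complexes are free in solution.

You are, however, excluding every return route by watching one endpoint. A proximity signal weakens so quickly that a return to a neighbouring spot may hardly differ from no return.

If this tip approaches the duplex away from your acceptor, those bursts could merge into the low peak and give you a false yes. Human POT1 gives reason to suspect this, although the yeast protein may differ.

Expand the protocol first, since low FRET to the junction doesn't establish that loops are absent. Add constructs with acceptors approximately four and eight base pairs into the duplex, and measure all three identically, bare and bound. Looping near a new site should add a protein-dependent high-FRET population. Rare states are easily lost in burst histograms, so also follow a few hundred tethered molecules per construct, at 100 ms or faster, before claiming stable extension.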